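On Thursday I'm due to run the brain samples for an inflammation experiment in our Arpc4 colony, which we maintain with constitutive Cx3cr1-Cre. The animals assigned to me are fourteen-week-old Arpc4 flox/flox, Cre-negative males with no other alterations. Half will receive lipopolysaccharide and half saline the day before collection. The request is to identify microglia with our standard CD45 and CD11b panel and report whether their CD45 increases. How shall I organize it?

The colony name makes me think of the gating problem in adults whose Arpc4 was deleted during development by Cx3cr1-Cre. Their microglia lack the actin-branching Arp2/3 complex, turn reactive while staying CD45-low, and include a CD11b-low population that the standard gate misses.

My animals have no Cre, however. Their floxed gene is still functional, so the deletion responsible for that pattern is absent. Healthy Cre-negative adults lack the extra population, and lipopolysaccharide raises microglial CD45 in otherwise normal mice. The standard panel and the expectation behind the request are both right.

Here is my order of work.

1. I'll perfuse the mice and process saline and treated brains in alternating order, so that handling time doesn't track treatment.

2. I'll prepare cold cell suspensions, remove myelin and block Fc receptors. All samples will get the viability dye and the same antibody mix.

3. I'll set compensation with single-stain controls and keep the detector settings fixed throughout, because my outcome is an intensity.

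4. I'll gate out debris, doublets and dead cells, then select the usual CD45-low, CD11b-high microglial cluster. As in any inflammation experiment, its upper CD45 boundary must leave room for the cluster to move toward intermediate values, while excluding the distinctly CD45-high leukocytes.

5. I'll apply that gate to every sample and export one median CD45 value per mouse, together with median CD11b and the number of gated events.

6. I'll compare treated and saline animals, showing individual mice and the difference between groups with its confidence interval. Thousands of cells from one brain still count as one replicate.

Higher CD45 in the treated group will have its ordinary meaning as a microglial response to the challenge. I'll load our existing template and run the experiment as requested.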